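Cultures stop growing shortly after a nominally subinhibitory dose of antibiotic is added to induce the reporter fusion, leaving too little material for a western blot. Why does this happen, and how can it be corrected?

Most likely the dose isn't subinhibitory under your conditions. An MIC is an overnight endpoint specific to the strain, medium and inoculum, so even half the MIC can stall a culture for hours. In order of likelihood, I'd address these causes:

1. The dose is too high for this strain and medium. Run growth curves with twofold dilutions from the current dose down to 1/32 of it or lower, and choose the lowest that induces well while retaining about 80% of the untreated growth rate. If the reporter is fused to the resistance protein itself, it may weaken protection against one drug while sparing a close analogue. Compare parent, fusion and knockout MICs on each drug you use, and dose from the fusion strain's own MIC.

2. The drug goes in too early. Dose at an OD600 of about 0.3 to 0.5 and harvest after 30 to 60 minutes, so there is enough biomass even if growth slows.

3. The induced fusion is toxic. Include the parent without the reporter in those growth curves. If only the reporter strain stops and lost protection doesn't explain it, shorten induction or use a low-copy or chromosomal construct.

4. The stock is stronger than intended. Recheck the dilution and prepare it fresh.

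If induction only occurs at inhibitory doses, scale up and harvest early. For bacteria, 1 ml at OD600 0.5, pelleted and lysed in 50 µl of sample buffer, usually supplies several lanes. With translation inhibitors, the drug can also suppress synthesis of the reporter itself, so RT-qPCR may be the better readout.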